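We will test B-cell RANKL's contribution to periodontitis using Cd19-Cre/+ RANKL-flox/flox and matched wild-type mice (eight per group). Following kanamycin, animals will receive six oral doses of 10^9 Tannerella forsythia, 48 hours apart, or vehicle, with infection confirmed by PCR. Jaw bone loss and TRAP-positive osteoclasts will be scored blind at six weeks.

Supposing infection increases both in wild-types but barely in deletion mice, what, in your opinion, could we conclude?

I picture a B cell in a deletion mouse during those weeks. It meets bacterial antigen, receives T-cell help and enters inflamed gum, where it cannot offer RANKL to osteoclast precursors. Might it simply be a poor B cell? Its activation and antibody production depend mainly on antigen receptor, CD40 and cytokine signals, which remain available. A defect would need to be severe to nearly abolish bone loss, and weaker antibody would, if anything, be expected to worsen bacterial control. I think that explanation unlikely, and serum anti-Tannerella IgG would check it.

The same cell also carries Cre and only one working Cd19 copy. That can modestly reduce signalling, but is unlikely to produce near-complete protection. Cre-only controls would close that gap.

Could I have missed an earlier burst of osteoclasts? Their numbers can subside by six weeks, but lost alveolar bone would remain as a record, and here both readouts agree.

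Provided the infection-related increase differs between genotypes when tested directly, I would conclude that B-cell RANKL is a major contributor to Tannerella-induced osteoclast formation and bone loss in this model. Direct stimulation of precursors is the likeliest route, though it is not demonstrated, and other RANKL sources may also be needed.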